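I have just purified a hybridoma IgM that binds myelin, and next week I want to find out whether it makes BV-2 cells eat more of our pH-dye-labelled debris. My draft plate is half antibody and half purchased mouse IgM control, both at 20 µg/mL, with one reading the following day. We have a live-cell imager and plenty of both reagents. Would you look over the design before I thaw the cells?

The essential change is to add wells containing cells, myelin and vehicle to every plate. Purchased control IgM may reduce uptake, and your draft could not distinguish that from stimulation by your antibody. Only one product is known to have done this, so let the new wells test yours.

Exchange both antibodies into the same preservative-free buffer, and use that as vehicle. Run each at 20 and 80 µg/mL. Include 0.5% serum that has not been heat-inactivated, since enhancement can disappear without complement. Image every two hours for 24 hours, in at least three independent experiments.

From background-subtracted curve areas, calculate test/vehicle, control/vehicle and test/control within each experiment. Build confidence intervals on the log scale and report all three as ratios. Uptake has increased only if the test/vehicle interval sits above 1. The effect is specific only if test/control passes too. Also test each antibody's vehicle-normalized dose slope against zero.

Should the control stray from vehicle, bring in another nonbinding IgM. Confirm any increase by measuring CNPase in lysates, again with both controls.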